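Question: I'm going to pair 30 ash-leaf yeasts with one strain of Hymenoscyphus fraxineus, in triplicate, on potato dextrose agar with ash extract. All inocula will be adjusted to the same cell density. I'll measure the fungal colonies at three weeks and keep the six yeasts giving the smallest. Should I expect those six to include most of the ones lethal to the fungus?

Best answer: People will ask about unequal doses, but your matched inocula cover that. I'd look at your use of a running total to judge a final state. Growth that has already happened stays on the record even if the organism then dies. These yeasts may kill by lysing mycelium after it has spread, and killers and non-killers can give much the same diameter. So expect your six to miss many of the killers, quite possibly most, though the evidence is limited.

To find them, move an equal plug of fungus from every plate to fresh medium, keeping clear of the yeast. After about two weeks, score regrowth as a percentage of that from fungus-only controls. Zero suggests death, provided no yeast came along, and about 100 means that the suppression was reversible. Add a second fungal strain, as lethality may not carry over, and a non-antagonistic yeast, which can itself inhibit by 15–30%. Then pick your six using both scores.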